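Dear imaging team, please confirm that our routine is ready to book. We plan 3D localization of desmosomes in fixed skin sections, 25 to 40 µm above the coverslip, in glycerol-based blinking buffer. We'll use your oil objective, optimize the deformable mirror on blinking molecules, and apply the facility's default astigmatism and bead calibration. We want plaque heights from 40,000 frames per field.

Thanks for the details. You are taking a default established on glass through a substantial thickness of specimen. Optimization removes only some distortions, and those that remain can dull the change in spot shape from which height is calculated.

In brain tissue, residual spherical aberration has this effect at your depths. We suspect it in skin too, in which case your plaques would measure too short in z.

Please add one step before booking, so that astigmatism rises with depth. Send us your buffer's refractive index. We'll simulate spots from 25 to 40 µm, keeping the uncorrected higher orders, and tabulate amplitudes that preserve the bead calibration curve. Apply these after optimization. In a short test on skin, spots should elongate in perpendicular directions either side of focus, and stage steps, adjusted for focal shift, should read correctly.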